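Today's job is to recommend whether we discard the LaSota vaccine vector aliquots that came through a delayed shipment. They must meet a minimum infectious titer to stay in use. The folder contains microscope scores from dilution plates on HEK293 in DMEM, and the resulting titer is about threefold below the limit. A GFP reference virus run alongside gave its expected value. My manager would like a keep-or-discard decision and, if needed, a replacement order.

I cannot condemn these aliquots yet. The passing GFP control does not show that vaccine infection is readable, because visibility varies with construct and medium. On HEK293, a vaccine may merely round occasional cells, and four overlooked wells at tenfold steps with eight replicates would explain this shortfall. DF-1 could hide infection entirely. I will test shipped and properly stored vaccine on adherent Vero in serum-free VP-SFM with trypsin, counting clumps and torn monolayers absent from mocks. Support for Vero is limited, so parallel HEK293 plates will check the gap.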